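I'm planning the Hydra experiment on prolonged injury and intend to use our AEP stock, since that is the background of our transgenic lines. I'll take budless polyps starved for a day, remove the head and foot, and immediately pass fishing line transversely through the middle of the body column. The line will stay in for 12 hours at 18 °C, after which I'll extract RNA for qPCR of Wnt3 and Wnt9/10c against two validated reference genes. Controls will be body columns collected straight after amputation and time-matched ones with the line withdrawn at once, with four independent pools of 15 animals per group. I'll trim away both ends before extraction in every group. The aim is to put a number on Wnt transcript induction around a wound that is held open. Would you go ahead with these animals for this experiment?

AEP polyps turn sexual more readily than many laboratory strains, and testes or egg patches form in the very body column you will extract. A pool rich in gonads could therefore have a different mix of RNA. However, one day without food is unlikely to bring that on, and every group comes from the same stock. With 15 animals per pool, I would expect an occasional sexual polyp to add a little scatter without favouring any treatment.

The cut ends are a larger potential source of false signal. After 12 hours, the oral end will be regenerating a head and expressing both of your genes, which could swamp the response at the puncture. Your trimming removes that tissue. Losing the head also relieves inhibition along the remaining column, but the columns with the line withdrawn have been headless just as long. They have also had the same puncture and the same extra hours without food, so none of those should explain a higher signal with the line retained.

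The line itself presses and rubs on the epithelium as the animal contracts, which the healed controls escape. That would matter if you wanted to attribute induction solely to failed closure, but continued irritation is part of holding a wound open this way. Your extracts will also include tissue some distance from the hole, so the fold change will describe the trimmed column and will probably understate the response at the wound edge. That is still a fair measure of induction around the wound.

As for the strain's responsiveness, AEP might give a different magnitude from another background, or form ectopic heads at a different rate. Your measurement does not depend on a head forming, though, and early Wnt activation is part of the normal injury response in an animal that regenerates well. The immediate samples give you the starting level, and the time-matched ones show how much keeping the line in adds. Changing strain would only give you a number less relevant to your transgenic lines.

I am fairly confident that the design will give an interpretable result, whatever the size of the induction. Yes, I would go ahead with the AEP animals as planned.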